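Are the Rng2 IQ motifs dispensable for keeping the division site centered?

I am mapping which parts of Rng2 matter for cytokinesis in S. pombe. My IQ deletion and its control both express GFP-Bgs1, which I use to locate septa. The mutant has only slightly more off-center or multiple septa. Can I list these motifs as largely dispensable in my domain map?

Best answer: Not yet, because your marker may be helping the mutant. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ cells, making Pxl1 look less important than it is. It reportedly also partially rescues an rng2 mutant lacking the IQ motifs. That evidence is thin, so test your own allele.

Sharing the tag does not cancel a rescue, since control septa are already centered and cannot improve.

Grow control and mutant, each with tagged and untagged Bgs1, keeping other markers identical. Stain independent cultures with Calcofluor White. Measure cell length L and the distance d from septum to nearest tip, then calculate percent offset as 100 × (L/2 − d)/L. Report the distribution and the fraction above 10%, and count singly septated and multiseptated cells separately.

Base your domain map on the untagged pair. For each defect frequency, subtract the untagged mutant-control difference from the tagged one, with a confidence interval across replicates. A negative value indicates suppression. Until then, name the background and leave out "dispensable."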